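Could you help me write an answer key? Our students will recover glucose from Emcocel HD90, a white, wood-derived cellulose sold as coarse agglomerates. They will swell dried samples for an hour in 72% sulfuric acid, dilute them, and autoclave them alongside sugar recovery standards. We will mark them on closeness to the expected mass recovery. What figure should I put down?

Most people would fret about sugar destruction in the autoclave, but your standards correct for that. Look instead at whether the reagent can get to everything being counted, since buried material tends to register as missing. In fish retinas, cells under leftover jelly stain faintly, which probably makes crowded regions appear thinly populated.

Your granules probably shelter their inner cellulose from acid in a comparable way. Expect residue and a low glucose yield, for which careful students would lose marks. I cannot give you a dependable figure for that procedure.

The hour that dissolves finer celluloses of similar crystallinity is not enough for this product. Ball-mill and dry it beforehand, and arrange a four-hour swell at room temperature, with 50 µL of acid per 5 mg. Students can then add 1.45 mL of water and autoclave for an hour at 121 °C. Glucose should rise considerably, without noticeable loss of xylose or mannose. Pencil in about 93% of the weighed mass, but as the support for that is narrow, run your own lot in triplicate before fixing the key.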